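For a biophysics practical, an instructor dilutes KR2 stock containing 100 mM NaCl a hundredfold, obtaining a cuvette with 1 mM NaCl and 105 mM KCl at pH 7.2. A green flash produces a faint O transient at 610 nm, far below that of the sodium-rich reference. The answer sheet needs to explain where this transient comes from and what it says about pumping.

The dilution makes two changes together: it lowers sodium and introduces potassium. Since KR2 transports potassium weakly, attributing the transient to carried-over sodium leaves out a candidate.

Write the amplitude as F(sodium, potassium), with concentrations in millimolar. The cuvette gives F(1, 105). The carry-over explanation predicts that this equals F(1, 0), so the quantity that tests it is

Δ = F(1, 105) − F(1, 0).

Obtain the second term by diluting the same stock identically, with non-transported N-methyl-D-glucamine replacing potassium at equal pH and ionic strength. Expect this term to be almost zero near neutral pH. A positive Δ then assigns most of the transient to potassium.

F is nevertheless an optical quantity, set by how much O accumulates and how differently it absorbs from the resting protein. It can change while transport does not. Even F = 0 therefore cannot demonstrate proton pumping, and transport claims require voltage clamp with varied intracellular ions and pH.

The literature is not unanimous, so check that Δ rises with potassium at fixed sodium before printing the answer.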